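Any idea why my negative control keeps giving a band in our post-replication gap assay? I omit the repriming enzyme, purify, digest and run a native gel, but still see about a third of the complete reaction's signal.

My best bet is that the band isn't specific for repriming. The helicase can keep unwinding after the polymerase stalls, leaving single-stranded DNA that resists digestion, and on a native gel that stalled fork can run much like a gapped product. Any lagging-strand daughters may also resist a cut only 20 or so bases past the lesion.

The quickest test is to run the resistant band from both reactions on a denaturing gel. True repriming gives the stalled strand plus a new strand starting downstream of the lesion, whereas stalling gives only the strand ending at it. If the control shows only stalling, quantify the downstream strand instead.

Unligated Okazaki fragments reveal lagging-strand daughters, which a distant cut won't distinguish because they are duplex there too. If you see them, add cuts out to roughly 85 bases. The best distance may vary and short gaps are lost, so use the shortest window that clears them.

Otherwise, I'd check these in order:

- Digestion may be incomplete, in which case an undamaged template will give the band too. Clean up again and digest for two hours with more enzyme, including a spiked plasmid to confirm cutting.
- The polymerase may be labelling nicks or gaps already in the template. The band will then persist without helicase, and you should religate and repurify the substrate.
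- Something else may be priming, such as another primase, leftover oligo or a contaminated protein stock. If the control has a real downstream strand, omit rNTPs where the helicase allows, gel-filter the template, and swap preparations one at a time.

A threefold increase still suggests your enzyme is working, but I wouldn't subtract the background until you know its source.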